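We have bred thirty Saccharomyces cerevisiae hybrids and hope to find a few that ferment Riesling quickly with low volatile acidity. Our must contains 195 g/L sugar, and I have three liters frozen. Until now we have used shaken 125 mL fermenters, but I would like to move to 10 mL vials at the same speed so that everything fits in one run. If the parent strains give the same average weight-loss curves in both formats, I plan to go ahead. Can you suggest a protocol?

Matching averages cannot validate the change. Shaken vials can reproduce your fermenters' CO2 curves while replicates diverge and end products shift, probably because of oxygen. With 5 mL, shaking tends to depress acetic acid. With 3 mL, expect acetic acid and acetaldehyde far beyond wine's usual 0.2–0.6 g/L and 20–80 mg/L, respectively. Unshaken 5 mL is the most repeatable of the three.

1. Dispense 5 mL of sterile-filtered must, add 2 × 10⁶ viable cells/mL, close tightly and vent with a 26G needle. Hold motionless at 24 °C.
2. Take weights two or three times a day, express loss per liter and smooth by loess with span 0.45.
3. Read off times to 35%, 50% and 80% of 94 g/L CO2 (0.482 × your sugar). Deduct lag, the time to 2 g/L.
4. Compare metabolites after sugar falls below 1.5 g/L.

Not every lab sees this pattern, so begin with four hybrids in six replicates, with and without agitation. Adopt the condition with smaller within-hybrid coefficients of variation, provided its concentrations are wine-like.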